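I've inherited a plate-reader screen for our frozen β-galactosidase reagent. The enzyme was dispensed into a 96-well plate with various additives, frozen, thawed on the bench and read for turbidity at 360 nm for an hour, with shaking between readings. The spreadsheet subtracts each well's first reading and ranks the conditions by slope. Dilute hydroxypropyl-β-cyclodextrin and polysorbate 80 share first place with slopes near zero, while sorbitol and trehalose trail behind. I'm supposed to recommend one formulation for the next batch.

What would a well look like if its enzyme had precipitated during freezing and the particles then stopped growing? It would have zero slope, exactly like a protected well. Turbidity is a scattering measurement, and this one began after the damage. Subtracting the first reading also hid any cloudiness already present. Either leader might work, as low doses sometimes do, but recovery is unknown for now.

First, I'll freeze a broader series, taking cyclodextrin, sorbitol and trehalose from about 0.1 mM into the tens or hundreds of millimolar. Polysorbate will stay near 0.2–0.8 mM. I need additive-free wells and a never-frozen duplicate plate too.

Next comes the measurement that will decide my recommendation. I'll transfer the thawed samples to tubes, centrifuge them and read the supernatants at 280 nm against additive-matched blanks. Loss is 1 − A/A₀, with A from the supernatant and A₀ from its never-frozen partner. I want the dose where that reaches zero, and the order of the additives may change. I'll book the ultracentrifuge, since our plate spinner could leave aggregates suspended.

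The slopes can still tell me about particle growth. I'll fit v/v₀ = 1/[1 + (L/L₅₀)^h], where v/v₀ is the initial slope relative to the additive-free wells, L is dose and h is steepness. I'll label L₅₀ as the dose that halves the slope so nobody mistakes it for a recipe.

The reader gives no particle sizes, so I'll take freshly thawed, unspun samples to the dynamic light scattering instrument. A micron-scale population sitting there from the outset would reveal earlier aggregation. I'll use intensity weighting, because number weighting could bury it.

Last, I'll check the best supernatants by sedimentation velocity to see whether the native tetramer survives, and run a substrate assay, because soluble enzyme could still be inactive.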